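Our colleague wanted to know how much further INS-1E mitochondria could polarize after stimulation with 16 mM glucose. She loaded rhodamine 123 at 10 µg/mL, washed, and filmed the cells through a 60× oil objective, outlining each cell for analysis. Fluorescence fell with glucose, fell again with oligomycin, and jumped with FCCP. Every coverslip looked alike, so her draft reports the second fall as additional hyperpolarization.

These outlines cannot support that claim. Whole-cell analysis assumes that quenching keeps mitochondrial light constant, so that only cytosolic dye changes the signal. Oligomycin can dim the mitochondria themselves. Since they supply at least ten times more light than the cytosol, a 5% dimming can look like losing half the cytosolic dye. That artifact would repeat on every coverslip and leave the FCCP response intact.

She should reanalyze the movies using nuclear dye, which follows cytosolic dye:

1. Apply a spatial high-pass filter that keeps mitochondria and removes diffuse light.
2. Make a maximum projection of the filtered frames over time, and draw nuclear regions that mitochondria never enter.
3. Measure these regions in the unfiltered, background-subtracted frames, divide by baseline, and confirm that FCCP raises the signal.
4. Plot the filtered mitochondrial and whole-cell signals alongside.

A nuclear fall after oligomycin would support her conclusion, semiquantitatively. If the nucleus stays level while the other two traces drop, the claim should come out of the draft.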